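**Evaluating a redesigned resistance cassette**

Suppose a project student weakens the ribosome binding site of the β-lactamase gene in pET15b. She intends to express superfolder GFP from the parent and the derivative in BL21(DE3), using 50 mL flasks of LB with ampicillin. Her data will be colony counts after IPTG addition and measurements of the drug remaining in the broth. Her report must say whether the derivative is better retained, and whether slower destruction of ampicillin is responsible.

In this system, a weakened marker improves retention by essentially the same amount whether or not the broth contains ampicillin. Six hours into induction, expect roughly half the cells to have the parent plasmid and nearly all to have the derivative. The drug does last longer with the derivative, but neither that measurement nor more ampicillin flasks can show that selection matters. The student has to take the drug away.

First, she should confirm concentrations that kill the empty host while allowing carriers to plate fully. Here these are 100 µg/mL for the parent and 20 µg/mL for the weakened marker, in broth and agar alike. The higher dose kills weak-marker carriers, which would then be miscounted as plasmid-free.

Second, she should divide each starter between flasks with and without ampicillin, keeping an uninduced partner for each. The induced, drug-free pair is the decisive addition. The uninduced flasks show that loss depends on expression.

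Third, she can induce at two hours and sample six hours later and again the next morning. If plasmid-free cells have overrun both cultures, she should sample earlier, because late counts can conceal a difference.

Fourth, she should spread every sample on selective and plain agar, correct for dilution, and calculate:

Retention = selective colonies ÷ plain colonies

Gain = derivative retention − parent retention

Finally, she should compare the gain in ampicillin with the gain in drug-free broth at the same sampling time. A gain that shrinks or disappears without the drug means that selection contributes. A similar gain means that selection in those flasks is not the cause. The true cause is unknown, although a lighter enzyme burden or fewer plasmid-free cells in the starter could explain it.

With similar gains, she should report delayed loss that is independent of selection during expression, and present the longer drug lifetime as a separate result.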